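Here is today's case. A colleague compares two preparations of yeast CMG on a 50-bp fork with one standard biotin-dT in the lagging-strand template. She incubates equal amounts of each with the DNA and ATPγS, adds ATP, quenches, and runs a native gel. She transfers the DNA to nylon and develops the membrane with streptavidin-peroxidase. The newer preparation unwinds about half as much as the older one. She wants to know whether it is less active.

Take the result at face value, and confirm it with an ordinary activity comparison. Under her conditions, the newer preparation appears to be the weaker one.

You may hesitate on hearing about a short fork, streptavidin and a twofold drop. That combination is troublesome when the protein is sitting on the DNA before CMG arrives, where it seems to interfere with loading. Streptavidin can also drift off a duplex during a reaction in which it is supposed to act as a barrier. But when does her DNA first meet streptavidin? It happens on the membrane, after unwinding has ended and the bands have separated. Both preparations loaded onto the same unoccupied fork, so she has no reason to rearrange her additions or buy a different linker.

Let us go through the comparison. First, she checks both protein concentrations by the same method. Second, she makes matching dilution series around 50 nM CMG and incubates each with 5 nM fork and 0.1 mM ATPγS, keeping the loading time and temperature identical. She includes a tube without enzyme for background and prepares a heated DNA sample to mark the released strand.

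Third, she adds ATP to 2.5 mM and allows ten minutes at 30°C. Fourth, she stops the reactions with 0.5% SDS, 20 mM EDTA and micromolar single-stranded competitor. Fifth, she runs them without heating, blots as before, and chooses an exposure in which no band is saturated.

Sixth, she divides the product signal by the sum of product and intact fork in each lane, and corrects for the enzyme-free background. Finally, she plots that fraction against enzyme concentration and compares the curves below their plateaus, using independent repeats. If the newer batch consistently needs more protein to unwind the same amount of DNA, she reports that it has lower specific activity.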